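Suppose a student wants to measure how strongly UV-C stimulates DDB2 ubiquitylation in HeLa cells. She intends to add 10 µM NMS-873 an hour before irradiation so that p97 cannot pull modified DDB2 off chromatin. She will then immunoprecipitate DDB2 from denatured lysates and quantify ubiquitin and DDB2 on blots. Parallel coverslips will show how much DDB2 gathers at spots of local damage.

**1. How will the drug affect her estimate?**

She should expect it to come out too low. Although meant to trap conjugates, this pretreatment sharply reduces the ubiquitylation of DDB2 that UV triggers in human cell cultures. An hour with 50 µM MG132 does so too. Starting with neither compound avoids the loss.

**2. Would brighter DDB2 spots show that she had trapped more conjugates?**

They would not. NMS-873 makes more DDB2 collect at lesions while its overall ubiquitylation drops. The coverslips tell her where the protein is, and she needs the blot to learn how heavily it is modified.

**3. How should she decide whether the drug belongs in her assay?**

Because findings vary between laboratories, she should compare solvent and NMS-873 in her own cells, each with and without irradiation. For every lane she calculates ubiquitin divided by recovered DDB2, scaling the values so that unirradiated solvent equals 1. She then subtracts each unirradiated value from its irradiated partner. An equal or greater gain with NMS-873 lets her keep that treatment. A smaller gain means she measures ubiquitylation without it.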